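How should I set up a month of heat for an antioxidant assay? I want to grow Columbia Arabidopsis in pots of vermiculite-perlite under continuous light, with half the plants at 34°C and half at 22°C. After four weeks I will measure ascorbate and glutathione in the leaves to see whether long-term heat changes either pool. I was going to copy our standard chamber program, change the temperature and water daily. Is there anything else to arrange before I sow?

**Best answer:** Turning up the heat and watering well is what most people do, but it may leave you assaying plants that have stopped growing. Over weeks above about 32°C, potted Columbia needs roughly 80% relative humidity or more to keep going. That is anecdotal, but it is reason enough not to read failure in ordinary chamber air as a heat limit. Perhaps the leaves lose water faster than the roots replace it, or perhaps the mix just dries out. Humid air slows both losses.

Establish the seedlings for seven days at 17°C, a routine that works without being proven best. Then move the heat group to 34°C and at least 80% humidity, logging both at plant height. Watch for overshoot, since informal experience puts the long-term ceiling near 34°C even in humid air.

Give the controls the same vapor pressure deficit, which is the drying power of the air. It equals saturation vapor pressure × (1 − RH/100). At 34°C and 80%, that is 5.32 × 0.20, or about 1.06 kPa, which you match at 22°C with about 60% humidity.

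If this only takes a setting, go ahead. If it means a purchase or monopolizing a shared chamber, first grow a few seedlings at 34°C for the full month in three groups: ordinary air with normal watering, ordinary air with sub-irrigation, and at least 80% humidity with normal watering. Record each group's temperature at the plants and count new leaves.

Equal growth in all three means you can skip humidifying. Rescue by sub-irrigation means you should improve the watering, and no growth anywhere means you should lower the temperature. If only the humid group grows, use 80% or more. A humidifier or vented covers might help a chamber that can't hold that level, but neither is proven here, so put the real plants in only when the logger confirms both humidity and temperature.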